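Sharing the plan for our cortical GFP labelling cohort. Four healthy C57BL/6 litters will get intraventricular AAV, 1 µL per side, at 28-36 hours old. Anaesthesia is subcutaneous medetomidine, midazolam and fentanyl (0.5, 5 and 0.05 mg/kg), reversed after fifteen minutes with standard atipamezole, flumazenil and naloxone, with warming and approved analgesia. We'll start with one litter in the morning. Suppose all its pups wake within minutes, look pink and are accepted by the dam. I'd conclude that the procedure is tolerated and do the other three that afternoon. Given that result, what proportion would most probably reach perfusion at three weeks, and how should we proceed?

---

The injection itself is familiar territory. One microlitre per ventricle is usually tolerated at this age, and an ordinary GFP vector is unlikely to cause much mortality. Warming addresses chilling, and acceptance by the dam makes immediate rejection less likely.

The anaesthetic concerns me more, because these are standard adult doses going into pups barely a day old, with immature hepatic and renal clearance. Prompt waking shows that the antagonists have reached their receptors, but it does not show that the anaesthetics have gone. Naloxone and flumazenil are short acting, so sedation and respiratory depression could return after the pups are back in the nest. Even mild lingering depression could stop them suckling, and they have very little energy reserve. Deaths from poor feeding, cooling and subsequent neglect might only become apparent overnight or over the next few days.

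That means a pink, active litter in the morning is compatible with both a safe procedure and severe delayed losses. Continuing that afternoon would expose the whole cohort before the informative period had passed. With a well-established neonatal anaesthetic I would expect roughly nine in ten to reach perfusion. With this mixture, my best guess is fewer than half, and losing whole litters is plausible. That estimate is an uncertain inference from the pharmacology, but I am confident that early recovery cannot establish tolerance.

I would not give the other three litters this mixture that afternoon. Agree on brief isoflurane anaesthesia with your vet beforehand and use it instead, ideally for the first litter too, which also preserves your age window. If you do pilot the injectable regimen, follow that litter closely for at least 72 hours, checking breathing, milk spots and weight gain against humane endpoints, before exposing any more pups.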